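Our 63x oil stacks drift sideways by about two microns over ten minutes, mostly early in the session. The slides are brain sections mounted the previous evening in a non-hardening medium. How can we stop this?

This is most likely thermal drift, since it fades as the session goes on. Switch the microscope on one to two hours beforehand, let the slides and oil reach room temperature, and shield the stage from draughts. Clamp the slide and give it five to ten minutes after oiling.

The other likely cause is the coverslip creeping on the liquid medium. Wick away any excess, seal all the edges with nail polish and let it dry fully.

To tell them apart, image a dried bead slide early in a session. If that drifts too, it's the microscope or holder. If only your sections move, remount with less medium or use a hardening one.

Correct any remaining drift by registering in Fiji, applying the same shifts to every channel.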